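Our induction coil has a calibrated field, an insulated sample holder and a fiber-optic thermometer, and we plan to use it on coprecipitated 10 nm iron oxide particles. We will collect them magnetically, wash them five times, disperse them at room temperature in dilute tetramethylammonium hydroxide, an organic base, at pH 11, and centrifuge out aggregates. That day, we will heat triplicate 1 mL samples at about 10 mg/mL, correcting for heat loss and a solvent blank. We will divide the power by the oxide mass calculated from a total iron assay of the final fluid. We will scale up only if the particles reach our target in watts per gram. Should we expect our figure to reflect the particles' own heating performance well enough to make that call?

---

Watts per gram depends on both the heat and the mass belonging to the particles, so I will start with the iron. A total assay counts dissolved iron, which contributes essentially no heat. However, five washes remove soluble salts, ferric iron is extremely insoluble at pH 11, and tetramethylammonium does not chelate it. Magnetic collection also selects against weakly magnetic byproducts. Because the assay uses the final fluid, material lost in centrifugation never enters the denominator.

Oxidation could move magnetite toward maghemite. Their iron fractions are about 72% and 70%, so choosing the wrong formula shifts the mass by only around 3%. Both are strongly magnetic, and room-temperature dispersion followed by measurement that day gives little opportunity for further change.

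Could the liquid supply heat itself? At pH 11, free hydroxide is about 1 mM, and even with additional counterions the conductivity is too low for appreciable eddy heating in 1 mL. The blank captures warmth from the coil, and the optical probe does not couple to the field. Meanwhile, 10 mg of oxide at an illustrative 20 W/g delivers 0.2 W into roughly 4.2 J/K, or nearly 3 degrees per minute, which is easily measured.

Clustering could alter magnetic relaxation, but 10 mg/mL is only about 0.2% by volume, placing particles roughly six diameters apart. For 10 nm cores, dipolar energy is comparable to thermal energy at contact and falls with distance cubed, making it negligible at that spacing. The surfaces are also strongly negative at this pH, which keeps them apart once existing aggregates have been spun out.

Yes, I am confident that your figure should represent these particles well enough for the scale-up decision, at the field amplitude and frequency you use. Go ahead as planned.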